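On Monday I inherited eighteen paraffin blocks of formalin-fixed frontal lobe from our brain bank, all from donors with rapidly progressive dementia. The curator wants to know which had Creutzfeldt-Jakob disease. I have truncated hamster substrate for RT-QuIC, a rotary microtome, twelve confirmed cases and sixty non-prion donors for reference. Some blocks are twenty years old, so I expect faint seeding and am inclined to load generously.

Thinking it over, generous loading would probably amplify, since dewaxed brain shows little inhibition. My trouble is that negatives can also rise at 10⁻² or 10⁻³. That doesn't happen in every lab, so I need to find out about ours.

All these blocks will cross one microtome. I'll order two new blades per block, one for defacing and one for sampling, plus spares. Any reactive control or doubtful case gets recut that way. Replating alone won't do, because a chance reaction may vanish but carried-over prions can return.

I'll titrate strong and weak positives and forty negatives from 10⁻² to 10⁻⁸, matched for formic acid exposure, saving the other references for an independent check. Only after the recuts will I fix the best-separating dilution, provisionally 10⁻⁴ tissue (10% homogenate diluted 1:1,000).

To call a donor positive, I'll require at least two of four wells rising and average peak fluorescence above the negatives' mean plus five standard deviations. A lone well means four more, with all eight judged together. Anything reacting only when concentrated goes for immunohistochemistry.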